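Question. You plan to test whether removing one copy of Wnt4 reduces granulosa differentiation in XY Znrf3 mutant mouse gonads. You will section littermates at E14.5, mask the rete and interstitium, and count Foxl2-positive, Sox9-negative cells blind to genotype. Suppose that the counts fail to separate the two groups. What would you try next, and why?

Model answer. The outcome rests on a staining rule whose meaning was learned in ordinary development. When a system is disturbed, types that were rare or never examined can meet such a rule, and their numbers are added to the target's. In short bowel syndrome, several genes of a bacterial bile acid pathway turn up in stool that has almost none of its products, probably because other bacteria carry similar genes.

The extra contributors here are supporting-like cells, which become abundant and feminised in XY Znrf3 mutants. The count therefore overstates granulosa numbers, and a real fall could be hidden among these cells. Adding embryos would only measure the mixture more precisely.

I would first split the count. Masking is insufficient, because supporting-like cells appear to spread from the rete into the poles. I would add Pax8 to the stain and accept anything above negative-control background, since the Foxl2-rich ones express it weakly. Poles, centre and mesonephric border would be scored separately, with double positives reported apart from candidate granulosa cells. As no known marker divides the types cleanly, my conclusion would remain provisional until single-cell RNA sequencing of individual gonads, clustered with stage-matched XX and XY controls, gave their proportions.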